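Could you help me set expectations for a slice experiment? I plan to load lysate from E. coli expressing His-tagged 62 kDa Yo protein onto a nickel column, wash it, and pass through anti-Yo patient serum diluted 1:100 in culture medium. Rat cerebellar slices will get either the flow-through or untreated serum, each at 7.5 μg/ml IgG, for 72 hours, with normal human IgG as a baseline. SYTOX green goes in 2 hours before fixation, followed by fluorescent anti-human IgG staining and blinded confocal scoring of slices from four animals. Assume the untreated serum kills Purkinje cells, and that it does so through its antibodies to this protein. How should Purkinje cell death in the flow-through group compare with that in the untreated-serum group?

Given your assumptions, the outcome depends on whether the column removes the antibody and whether it adds anything harmful.

Incomplete depletion is the first possibility, since bacterial protein could lack some epitopes or the resin could saturate. However, anti-Yo antibodies generally recognise recombinant Yo well, and capacity favours you. Serum at 1:100 contains roughly 100 μg/ml IgG, only a fraction of it Yo-specific, whereas nickel resin typically holds milligrams of protein per millilitre. With reasonable expression and a modest serum volume, antigen should be in large excess. Matching the groups at 7.5 μg/ml will not restore the antibody you removed.

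The column could also shed nickel, encouraged by amino acids in the medium, or residual endotoxin. To hide the rescue, these would have to kill Purkinje cells about as effectively as the antibody does. That seems unlikely after thorough washing and the further dilution, roughly tenfold, needed to reach your working concentration. Conversely, nickel resin can bind some IgG nonspecifically, but it is unlikely to strip out anti-Yo selectively, and you are matching total IgG afterwards. Serum passed over a column loaded with empty-vector lysate would be a useful check on both effects.

I would expect substantially less Purkinje cell death with the flow-through than with untreated serum, probably close to the normal IgG baseline, which will include some death from slicing and culture. Untreated serum should give many SYTOX-positive Purkinje cells containing human IgG, while the flow-through should give few, with much weaker IgG staining. Identify the cells by position and morphology or calbindin, so that unstained survivors are counted. If death stays clearly above baseline, first test the flow-through for residual anti-Yo reactivity.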